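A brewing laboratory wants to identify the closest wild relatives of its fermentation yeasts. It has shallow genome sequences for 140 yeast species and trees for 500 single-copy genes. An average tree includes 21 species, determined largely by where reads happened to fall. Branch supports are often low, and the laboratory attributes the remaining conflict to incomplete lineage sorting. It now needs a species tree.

Which summary method is most accurate depends on how many species each gene lacks, and which ones.

1. Why not default to hybrid weighted ASTRAL? These genes lack 85% of species. Its edge over ASTRAL-III at 20–60% random absence can flip near 80%, a provisional boundary worth checking by simulation.

2. What should the laboratory run? It should compare Asteroid, unweighted ASTER and ASTRAL-III, flagging disagreements. ASTRAL-III alone becomes risky, particularly past 90% missing.

3. What if each gene occurred within just one clade? Support-weighted ASTRID would be preferable, because both weighted ASTRAL and ASTRAL-III deteriorate under that pattern.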